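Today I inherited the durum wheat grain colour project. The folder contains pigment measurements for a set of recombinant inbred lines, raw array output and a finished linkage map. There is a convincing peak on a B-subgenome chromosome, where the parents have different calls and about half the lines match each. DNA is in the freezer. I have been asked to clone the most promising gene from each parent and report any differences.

My first job is to verify that there is a B copy to clone from each parent. I will line up all the raw markers around the peak by physical coordinate, including those rejected for missing data. I am looking for a run that goes blank in one parent and repeatedly in the same lines, about half of them.

Why not trust the peak? Durum also has an A subgenome. With B absent, a probe might bind A and return a tidy alternative genotype. The map would be right about location while my cloning failed for lack of template. That reasoning comes from limited evidence in rapeseed, so I need a direct check here.

I will therefore place primers in sequence conserved between A and B, on either side of bases that differ, and read both parents by Sanger sequencing. A band alone tells me little. Overlapping peaks at those bases mean both homoeologues are present, whereas pure A signal suggests B loss.

If the checks look normal, I can clone. If they suggest loss, I will use long-read depth to distinguish deletion from replacement and reconsider every affected gene.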